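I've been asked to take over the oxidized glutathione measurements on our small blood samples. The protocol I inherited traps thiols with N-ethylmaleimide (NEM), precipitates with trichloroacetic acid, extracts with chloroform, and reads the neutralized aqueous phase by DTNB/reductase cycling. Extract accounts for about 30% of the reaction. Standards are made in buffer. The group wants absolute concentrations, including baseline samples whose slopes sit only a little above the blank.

What reaches the enzyme besides the analyte? NEM has to go because it inhibits the reductase, but the aqueous phase comes back saturated with chloroform, and I hardly dilute it. I should expect to lose more than half the rate, probably to that dissolved solvent. My buffer standards escape this, so every sample would read low.

I could extract the standards as well. That would fix the calibration while leaving my baseline slopes just as close to the blank. Dichloromethane would still cost about half, and ethyl acetate would cost most of the signal. Evaporation might help, but I would have to test it.

I'll switch to 1-octanol, which is barely water-soluble and keeps about 95% of the rate with no drying step. Each supernatant gets three five-volume extractions, with two minutes of shaking and a brief spin each time. Octanol floats, unlike chloroform, so I must discard the top layer.

Standards will go through everything, since the acid also inhibits. Before using real samples, I'll compare one processed standard with the same concentration in plain buffer.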